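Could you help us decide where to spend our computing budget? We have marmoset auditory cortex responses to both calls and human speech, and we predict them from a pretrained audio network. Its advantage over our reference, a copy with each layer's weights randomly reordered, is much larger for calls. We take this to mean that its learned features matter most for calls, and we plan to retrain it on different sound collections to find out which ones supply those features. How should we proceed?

Confirm that the advantage for calls comes from learning before paying to explain it. Reordering trained weights can wipe out acoustic information that a never-trained network retains. The loss depends on the stimuli, so it could produce your entire contrast.

Create several copies of the architecture at default initialization, with the same fixed preprocessing and no trained weights or normalization statistics. For each sound class, verify that their early layers predict about as well as a regression on the network's input with identical lags. A large deficit calls for inspecting units for saturation or silence.

Then compute, separately for calls and speech:

trained − reordered = (trained − fresh) + (fresh − reordered).

Only the first term is improvement over an untrained network. Present it with the better of a cochleagram and a log-mel baseline, selected on validation data.

If that term is still larger for calls, go ahead with retraining and use it as your outcome. If the contrast lies in the second term, it came from your reference. Direct comparisons of these controls are scarce, so let your own split decide.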